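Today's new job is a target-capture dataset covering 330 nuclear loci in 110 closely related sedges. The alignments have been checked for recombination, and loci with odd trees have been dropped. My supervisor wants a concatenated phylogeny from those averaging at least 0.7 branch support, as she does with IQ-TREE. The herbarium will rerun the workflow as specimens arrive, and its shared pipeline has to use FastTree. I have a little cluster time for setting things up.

Her 0.7 belongs to IQ-TREE. FastTree tends to report much higher supports, so copying the number could leave the herbarium with a filter that removes almost nothing. My cluster time should go towards finding a replacement.

I'll take about 50 representative loci and run both `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` and double-precision `FastTree -nt -gtr -gamma`. Each score will be the average over internal branches, counting zeros, with IQ-TREE's divided by 100. I'll label loci as passing or failing at 0.7 under IQ-TREE, then pick the FastTree threshold that gives the fewest mismatches. I expect it to be higher.

This calibration is sensible but untested, and captured plant loci may show a different gap, so I'll verify it on loci I held back. If the rankings disagree badly, I'll have to arrange IQ-TREE scoring outside the pipeline.

The concatenated analysis gets IQ-TREE, model selection and several independent searches, with an all-locus tree for comparison. I'll document the programs, models, new threshold and retained fraction.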